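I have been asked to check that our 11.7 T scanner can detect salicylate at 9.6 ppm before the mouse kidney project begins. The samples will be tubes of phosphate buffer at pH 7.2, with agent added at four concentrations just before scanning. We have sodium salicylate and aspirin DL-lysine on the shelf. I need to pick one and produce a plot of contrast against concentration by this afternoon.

Is there any reason to use the aspirin? There would be for an intravenous injection. In a mouse, blood and liver esterases turn it into salicylate within minutes, and it can give more kidney contrast than salicylate itself, apparently through better delivery. But my tubes hold only buffer. They have no esterases, and the concentration is whatever I pipette in. Fresh aspirin would remain mostly acetylated and nearly silent. I will make the series with sodium salicylate, match the pH across tubes, and plot the contrast as usual.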